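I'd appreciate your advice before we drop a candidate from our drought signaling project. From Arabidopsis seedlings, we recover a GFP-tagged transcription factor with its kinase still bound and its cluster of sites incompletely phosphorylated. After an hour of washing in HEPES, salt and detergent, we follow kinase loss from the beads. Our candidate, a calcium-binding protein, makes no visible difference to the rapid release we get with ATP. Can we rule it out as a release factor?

Ruling it out now could discard a real regulator on the strength of an inflated basal rate. An hour of washing may remove the ADP that catalysis left in the kinase. If your candidate normally hastens ADP departure, it has nothing to do on those beads, because ATP can already enter.

Prepare two portions in buffer containing 10 mM MgCl₂, and supplement one with 10 µM ADP. Choose the loading time by finding where further incubation stops lowering release with ATP alone. Leave the ADP present, then challenge both portions with buffer, candidate, 100 µM ATP, or candidate plus ATP. Match calcium throughout. Because the nucleotides compete, optimize their ratio and use it consistently in loaded samples.

Follow the kinase-to-transcription-factor ratio for about 15 minutes, relative to its initial value. Your candidate deserves to stay if ADP stabilizes the complex against ATP and the candidate overcomes that stabilization. This behavior is not established for kinases generally, so the unloaded comparison is essential. Only if loading changes nothing would I pursue absent partners, membranes or phosphatases.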